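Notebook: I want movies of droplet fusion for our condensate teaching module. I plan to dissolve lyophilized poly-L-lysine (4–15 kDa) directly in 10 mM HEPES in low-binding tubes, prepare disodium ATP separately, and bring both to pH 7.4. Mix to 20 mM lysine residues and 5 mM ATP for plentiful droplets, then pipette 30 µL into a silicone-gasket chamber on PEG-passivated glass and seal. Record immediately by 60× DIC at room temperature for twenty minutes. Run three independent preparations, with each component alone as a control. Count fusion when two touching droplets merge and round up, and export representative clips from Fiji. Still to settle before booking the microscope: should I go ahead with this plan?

For fusion movies we need droplets that form readily, stay liquid and remain free to move. Charge balance comes first. ATP carries between three and four negative charges at pH 7.4, so 5 mM gives us roughly 18 to 20 mM of charge against 20 mM lysine. That is close to the match that favours coacervation.

Classic coacervates use two long polymers, whereas ATP is small, so our droplets will be more sensitive to salt. Poly-L-lysine usually comes as the hydrobromide, and dissolving it directly brings in about 20 mM bromide. Neutralized ATP and buffer add a broadly similar amount of sodium. A few tens of millimolar salt should still allow droplets at these concentrations, so we have no reason to dialyse. Disodium ATP is acidic enough to strain 10 mM HEPES, but we are adjusting both stocks beforehand.

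Could the droplets set before they fuse? Some protein condensates do, but short lysine chains and ATP exchange partners quickly and should stay fluid. Without an enzyme, ATP hydrolysis over twenty minutes is negligible. Small droplets may round up between frames, which would matter for measuring relaxation times, but we only need to see two become one.

At the surface, poly-L-lysine would stick to bare glass and encourage droplets to spread, which the PEG coating should limit. Sealing controls evaporation, and recording immediately catches the period when droplets settle and collide most often. The suspension may be cloudy, but DIC near the coverslip should give good contrast in such a small chamber. The single-component controls will reveal dust or undissolved material.

The risk of missing usable fusion events looks low, and I am quite confident the chemistry suits the purpose. We should book the microscope and go ahead as planned.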